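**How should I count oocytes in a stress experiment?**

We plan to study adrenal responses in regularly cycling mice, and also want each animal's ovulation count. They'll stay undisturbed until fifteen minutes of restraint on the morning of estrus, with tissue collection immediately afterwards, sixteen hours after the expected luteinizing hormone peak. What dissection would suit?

**Best answer**

One reading after a treatment can miss a passing phase, as when pretreating fly receptors with the blocker lotilaner conceals its initial boost to their current. After proestrous stress, some mice apparently ovulate early and their oocytes travel beyond the ampulla, so even with flat evening hormone levels, a negative score needs a whole-oviduct search.

For that to happen, the stress must precede ovulation and leave hours for transport. Yours comes after the night's ovulation and minutes before collection, so it can't have brought ovulation forward.

Use the ordinary method. Put both oviducts in buffered saline under a dissecting microscope, puncture the swollen ampullae, and count the cumulus-enclosed oocytes.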